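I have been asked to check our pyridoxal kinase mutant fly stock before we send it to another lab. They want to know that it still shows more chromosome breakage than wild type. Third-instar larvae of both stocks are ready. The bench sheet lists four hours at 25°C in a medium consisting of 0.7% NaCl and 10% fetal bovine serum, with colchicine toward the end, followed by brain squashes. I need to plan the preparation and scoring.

Aberration counts come from cells held in metaphase, and colchicine holds them there by taking their spindles apart. I should therefore ask whether it will work equally well in both stocks.

It would not if I were adding 1% glucose. Something like 40% of the mutant's mitotic cells would keep their spindles, and I would put 1.7 mM tyrosine in all the dishes to cut that by about half. But this sheet calls for saline and serum alone. With no sugar added, both genotypes respond to colchicine, so I will follow it as written.

1. I will dissect at least eight brains per stock, with a few spares in case some squash badly.
2. I will place each set in 2 mL of medium at 25°C, running them side by side so that day-to-day variation cannot pass for a stock difference.
3. After two and a half hours, I will bring each dish to 10 µM colchicine and leave it for another 90 minutes.
4. I will give the brains our usual hypotonic treatment, then fix, squash and stain them individually.
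5. I will code the slides and work toward 800 metaphases per stock, keeping a separate tally for each brain. As always, I will note any anaphases, since they indicate failed arrest.
6. I will calculate 100 × aberrations / metaphases for every brain and compare the two sets of values. Should any chromosomes be too fragmented to count, I will use the percentage of cells with aberrations for both stocks.

If the phenotype has held, I expect several aberrations per hundred mutant cells and fewer than one per hundred in wild type. The ordinary preparation is enough to tell me whether the stock is ready to ship.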